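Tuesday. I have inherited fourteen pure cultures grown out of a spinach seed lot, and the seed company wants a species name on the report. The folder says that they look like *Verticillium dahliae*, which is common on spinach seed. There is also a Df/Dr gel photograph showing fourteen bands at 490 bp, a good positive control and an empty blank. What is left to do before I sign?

I should ask what else could make that gel. *Gibellulopsis nigrescens* looks similar and can give the same band, and *V. isaacii* and *V. longisporum* A1/D1 can amplify too. Neither control tests specificity. Evidence on how often this happens is thin, so I'll run known *G. nigrescens* DNA under our conditions if we have any.

Either way, the main job is sequencing ITS from all fourteen with ITS1/ITS4. I'll repeat poor reads, align with authenticated references for all ten *Verticillium* species and *G. nigrescens*, trim to equal length and build a bootstrapped tree rooted on *Gibellulopsis*. I won't copy top database hits, since their labels can mislead.

That leaves *V. longisporum* A1/D3, which carries *V. dahliae*-type ITS. I need A1f/A1r to give no 310 bp band from my cultures while the positive control works.

Could microscopy save me the trouble? Microsclerotia would count against *Gibellulopsis*, but cultures can stop making them. Until the reads arrive, my draft will say "presumptive *V. dahliae*; *G. nigrescens* not excluded".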